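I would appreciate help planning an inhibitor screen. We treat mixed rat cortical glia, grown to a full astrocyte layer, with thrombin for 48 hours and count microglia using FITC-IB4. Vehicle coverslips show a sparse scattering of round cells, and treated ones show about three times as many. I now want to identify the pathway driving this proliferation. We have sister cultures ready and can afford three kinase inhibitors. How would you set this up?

Your vehicle coverslips show only round cells, although untreated mixed cultures usually contain many ramified microglia. IB4 can leave those buried in the astrocyte background, beyond the help of a lower threshold. Activation can raise round-cell counts roughly two- to fourfold, so your increase could reflect existing cells becoming visible. Establish whether the total rises before buying inhibitors.

First, repeat the treatment in sister cultures and stain them together. Use 4% paraformaldehyde for 25 minutes, then 0.1% Triton X-100, then two hours in 2% donkey serum. Leave rabbit anti-Iba1 on overnight at 4°C, trying 1:800 and adjusting until vehicle cells show their fine processes. Finish with an hour in Cy3 secondary, a nuclear counterstain, and FITC-IB4 in calcium-containing buffer.

Next, collect ten or more random fields per culture at identical settings, never selecting by lectin signal. Count every nucleus belonging to an Iba1-positive body, regardless of shape. Your decision depends on this total.

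Tally the round, IB4-bright cells among them separately, with size and brightness cutoffs matched to coded, hand-scored images and then frozen. Report total density and the round fraction, which is that tally divided by the Iba1 total.

Also score the vehicle images with only the lectin showing, then uncover Iba1 and work out the detection rate for each shape. The evidence for missed cells is qualitative, so you need your own estimate. Showing that lectin-positive cells express Iba1 would not provide it.

If total density holds steady while the round fraction climbs, redirect the screen toward activation, confirmed with MHC II or IL-6. If density rises, confirm division with EdU and run the screen on Iba1 counts. Otherwise, a drug that simply prevents rounding could pass for a blocker of proliferation.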